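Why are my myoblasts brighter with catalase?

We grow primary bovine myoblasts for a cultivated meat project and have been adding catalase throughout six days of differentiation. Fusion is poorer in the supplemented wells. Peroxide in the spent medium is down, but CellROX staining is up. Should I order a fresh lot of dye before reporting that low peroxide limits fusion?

Both readings could be right. The medium assay shows that catalase is working outside the cells, while CellROX reports on their interior, where production has had six days to change. Long catalase exposure can raise that signal in human dendritic cells, possibly as compensation for peroxide loss. Support for this is slim, and you will need to establish what happens in muscle.

Repeat both measurements in the same cultures on day one and day six. For each animal, subtract the matching unstained background from each condition's median fluorescence, then take the treated/untreated ratio.

Most importantly, find out whether lowering internal oxidants brings fusion back. Set up six conditions: vehicle, MitoQ and DPI, each with and without catalase. Titrate around 20 nM MitoQ and 10 µM DPI, going lower as needed to preserve viability while still reducing fluorescence. Rescue would implicate increased oxidants, the opposite of your proposed explanation. Reproducing or worsening the defect would favor oxidant loss.

Whichever you find, call the readout an intracellular oxidant signal, since CellROX does not identify H₂O₂.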